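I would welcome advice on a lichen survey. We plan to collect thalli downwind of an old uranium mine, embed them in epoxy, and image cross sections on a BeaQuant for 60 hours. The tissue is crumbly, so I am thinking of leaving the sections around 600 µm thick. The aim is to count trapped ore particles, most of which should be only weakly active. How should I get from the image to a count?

Support the tissue well enough to polish it to less than roughly 100 µm. In thick epoxy sections of quartz, air pockets at the surface produce faint BeaQuant hotspots with no particle present, and thinning removes nearly all of them. Lichen can easily trap air, so begin with the same remedy, and check how your material behaves as follows.

Register an electron microscope image to the activity map. Choose several ore particles confirmed by elemental mapping, including dim ones, several voids well away from ore, and a patch of unbroken blank resin. Divide the whole run, from its very start, into 25 intervals of 2.4 hours. For these references and your doubtful spots, plot the share of each one's counts in every interval.

In the quartz mounts, long-lived particles are steady, pocket signals typically grow for several hours and then settle, and dust signals die away. These are group tendencies whose reliability for individual spots is unsettled. In any section that remains thick, remove growing spots from the tally as likely artifacts only when the voids grow and both the ore and the blank remain level.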